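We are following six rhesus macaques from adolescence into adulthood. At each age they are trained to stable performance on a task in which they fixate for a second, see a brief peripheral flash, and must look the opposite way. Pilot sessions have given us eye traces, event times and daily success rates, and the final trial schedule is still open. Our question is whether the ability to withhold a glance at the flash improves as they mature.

The usual comparison is percent correct, which can rise simply because an animal responds later. To see why, let t = saccade onset − cue onset. If p(t) is the share of trials at t and a(t) is their accuracy, then

overall accuracy = Σ p(t) a(t).

Before the cue registers, a(t) is 0.5. Around 100 ms, capture drives it below chance, after which it climbs to a ceiling set by lapses. One sum cannot separate these from p(t), so estimate a(t) itself.

That requires small values of t. Let fixation offset release the movement, mix 100 and 200 ms gaps with zero-gap and overlap trials, and retain fast guesses. Collect several thousand trials per animal and age, covering 0–300 ms.

Plot correct / (correct + errors) in sliding 20–40 ms bins and fit a curve that allows a dip. Compare ages chiefly on the rising 75% crossing, then on the dip and on errors within each age's plateau. This shape has not been found consistently everywhere, so verify it in every monkey.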